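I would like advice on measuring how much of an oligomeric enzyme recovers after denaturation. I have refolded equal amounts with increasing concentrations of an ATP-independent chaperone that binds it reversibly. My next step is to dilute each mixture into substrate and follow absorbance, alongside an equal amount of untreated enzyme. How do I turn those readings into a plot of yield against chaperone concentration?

Your traces will arise as nearly folded subunits leave the chaperone and assemble into active enzyme. Rebinding delays assembly, so initial rates miss more of the yield as chaperone increases. Record well beyond this lag, which may exceed ten minutes, until the slope stops climbing. Fit each trace's steepest sustained linear stretch, subtract the blank slope, and express the result as a percentage of the untreated enzyme's steepest blank-corrected slope. The evidence comes from GAPDH with trigger factor, so confirm that your own lag lengthens with chaperone.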